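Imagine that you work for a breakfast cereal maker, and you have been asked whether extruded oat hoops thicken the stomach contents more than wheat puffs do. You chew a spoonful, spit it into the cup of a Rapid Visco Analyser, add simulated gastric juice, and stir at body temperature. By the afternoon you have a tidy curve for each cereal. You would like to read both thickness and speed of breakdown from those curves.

Now look inside the cup. Chewing makes a sticky wad, and against a smooth wall the paddle can simply carry it around. Your tidy curve may barely describe the digest.

So give that wad something to hit. Keep the standard paddle, attach three upright plastic strips, 1 × 1 × 50 mm, evenly around the wall, and rerun. These baffles narrow the gap to about a millimetre. Compare thickness using the final baselines. And please keep the spikes! They are probably fragments catching, so when they stop suggests which cereal disintegrates sooner, though they cannot count or size the pieces.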